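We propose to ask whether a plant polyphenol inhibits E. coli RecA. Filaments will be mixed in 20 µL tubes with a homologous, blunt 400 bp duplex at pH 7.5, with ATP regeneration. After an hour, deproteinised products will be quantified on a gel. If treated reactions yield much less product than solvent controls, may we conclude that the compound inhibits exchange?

Review: A short substrate with no unpaired ends made me pause. Where an invading molecule has little help getting started, the baseline can be too low for inhibition to show. That happens when RecA exchange is scored bead by bead on immobilised targets without force. There, blunt duplexes barely react at pH 7.5, and 35–40-nucleotide complementary tails restore useful yields, probably by easing invasion.

That difficulty, however, belongs to the surface assay. These reactions take place in bulk solution, where blunt duplexes do exchange. Keep the substrate and buffer as proposed. A reproducible loss of product relative to the solvent control would support inhibition under these conditions.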